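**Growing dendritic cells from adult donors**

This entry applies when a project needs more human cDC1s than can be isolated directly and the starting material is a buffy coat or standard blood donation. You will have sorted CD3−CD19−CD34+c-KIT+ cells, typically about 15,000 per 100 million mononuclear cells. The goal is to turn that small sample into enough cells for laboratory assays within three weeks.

Most people first try cytokine expansion followed by OP9/OP9-hDLL1, but non-mobilized progenitors can falter at both stages.

1. Irradiate human bone marrow mesenchymal stromal cells (MSCs, 16 Gy) and OP9-hDLL1 (30 Gy) to stop feeder division.
2. Seed 2,250 and 750, respectively, per round-bottom well in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Using MSCs matters most, giving roughly tenfold more live cells than parental OP9 and a richer cDC1-like fraction. OP9-hDLL1 contributes the Notch signal.
3. Wash gently after 24 hours and add 1,000 unexpanded progenitors, since they may not grow without feeders.
4. Support growth and differentiation with, in ng/mL, FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Renew half the medium and cytokines every six to seven days.
5. Harvest on days 14–21, anticipating about 100-fold total expansion. Gate on XCR1 and CLEC9A, because monocytic cells share CD141.
6. Check your first batch against OP9/OP9-hDLL1 wells before adding more plates, because the evidence is limited and varies between labs.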